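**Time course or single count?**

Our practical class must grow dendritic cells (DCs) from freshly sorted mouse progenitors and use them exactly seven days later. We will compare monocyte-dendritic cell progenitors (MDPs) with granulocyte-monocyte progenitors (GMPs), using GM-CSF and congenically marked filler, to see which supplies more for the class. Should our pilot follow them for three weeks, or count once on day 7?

**Best answer**

Filler cells make DCs too, but your congenic marker lets you exclude those.

A single early count can understate a slow starter whose output is still to come. That happens here: MDP-derived DCs peak by about day 7, while GMP-derived DCs, mostly CD32b-positive, peak after the second week. Anyone wanting maximum GMP yield needs a three-week culture.

However, late cells can change a decision only if you can use them, and your class cannot. Count once on day 7, multiplying live cells by the donor fraction and then by the CD11c+ MHC II-high fraction among donor cells. Choose the larger yield, which you can expect from the MDPs.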